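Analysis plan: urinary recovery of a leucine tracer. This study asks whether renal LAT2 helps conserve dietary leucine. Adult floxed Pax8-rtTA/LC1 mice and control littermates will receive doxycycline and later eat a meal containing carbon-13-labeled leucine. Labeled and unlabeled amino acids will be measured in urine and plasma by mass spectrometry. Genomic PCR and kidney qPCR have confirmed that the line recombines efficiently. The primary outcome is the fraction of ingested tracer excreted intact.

The natural first choice would be to feed the tracer once doxycycline has washed out, at about two weeks. However, tubular cells can retain transporter protein for weeks after its transcript disappears, biasing the genotype effect toward zero.

We will therefore analyze urine from days 35–36, following doxycycline (2 mg/mL in 2% sucrose) on days 0–10 and 28–30. Because this timing is borrowed from LAT4, pilot kidneys taken at weeks two, four and five will test its suitability.

For every animal, cortex and medulla membranes will be immunoblotted separately. Depletion equals 1 − (normalized knockout signal / normalized control signal). A negative tracer result will be considered inconclusive unless cortical depletion is about 90%. Neither qPCR nor whole-kidney lysate will satisfy this criterion, since both can conceal surviving cortical protein.

The model will include genotype, diet and their interaction. Isocaloric 18% and 40% casein diets will begin by day 28 in groups matched for induction age, because reserve capacity may hide losses at ordinary intake. The complete urinary amino acid panel is a secondary outcome.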